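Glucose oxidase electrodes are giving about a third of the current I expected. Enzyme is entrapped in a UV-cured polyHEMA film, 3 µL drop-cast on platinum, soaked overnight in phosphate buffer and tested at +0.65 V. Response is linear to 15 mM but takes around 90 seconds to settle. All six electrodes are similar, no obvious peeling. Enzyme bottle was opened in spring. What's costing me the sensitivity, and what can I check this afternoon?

Slow glucose diffusion through the film is the likeliest cost. A 90 second response and wide linear range both suggest a thick or tight layer. Enzyme lost to curing, soaking or storage comes next, followed by fouled platinum.

This afternoon, I'd check in this order:

1. Add 50 µM hydrogen peroxide steps to bare and coated electrodes. A much smaller, slower coated response implicates the film. If bare platinum is weak too, polish it and cycle it in 0.5 M sulfuric acid.
2. Cast 1 µL films with the same cure. A faster, larger glucose signal confirms a diffusion limit, so go thinner or reduce the crosslinker. A faster but smaller signal suggests too little active enzyme.
3. Assay the bottle and any saved soak buffer with glucose, peroxidase and ABTS. Replace a weak bottle, though dry, frozen enzyme keeps well. Substantial activity in the soak means leaching.
4. Assay enzyme with initiator before and after your UV dose. If activity falls, shorten the cure or load more enzyme.

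Use air-saturated buffer and glucose stock left overnight. The enzyme only uses the beta form, so freshly dissolved glucose reads low.

If thinner films don't help, try enzyme crosslinked with BSA and glutaraldehyde, which usually gives more current at the cost of some linear range.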